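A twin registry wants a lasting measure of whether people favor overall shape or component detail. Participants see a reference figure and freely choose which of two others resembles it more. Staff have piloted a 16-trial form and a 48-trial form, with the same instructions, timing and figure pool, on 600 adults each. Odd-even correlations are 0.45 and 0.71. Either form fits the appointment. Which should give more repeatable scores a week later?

**1. What is the usual approach, and where is it weak?**

One picks the higher split-half. This ignores stability, the correlation between error-free scores on different days, so it can misrank different kinds of task. Reaction-time bias from reporting an instructed level retests at only about 0.3-0.4 despite good internal consistency, whereas undirected matching can approach 0.7 despite a modest split-half.

**2. Does that weakness affect the registry's choice?**

No. Both forms are the same free-choice task at different lengths, so they measure the same underlying preference and should share its stability. Retest is approximately stability × √(reliability₁ × reliability₂), and a shared multiplier cannot reverse their order. With 600 people per form, the gap is also far beyond sampling noise.

**3. What should the staff calculate and choose?**

They should apply the standard correction, 2h/(1+h), to each odd-even correlation h. The short form has a reliability of about 0.62 and the long form about 0.83. They should adopt the 48-trial form, just as the ordinary comparison suggests.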